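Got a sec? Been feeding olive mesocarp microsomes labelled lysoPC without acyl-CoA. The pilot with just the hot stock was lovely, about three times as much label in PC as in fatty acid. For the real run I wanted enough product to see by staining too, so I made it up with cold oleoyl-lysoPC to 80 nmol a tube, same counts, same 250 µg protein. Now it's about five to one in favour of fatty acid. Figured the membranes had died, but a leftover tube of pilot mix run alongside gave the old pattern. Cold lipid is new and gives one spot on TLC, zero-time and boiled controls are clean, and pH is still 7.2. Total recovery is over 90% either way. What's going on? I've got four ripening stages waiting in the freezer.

Most likely it's the dose. At 320 nmol per mg protein, you're probably far above the membranes' own lysoPC pool. Near that level, microsomes can make PC without acyl-CoA by transferring a chain between two lysoPC molecules, but a large excess can favour hydrolysis. The reason is uncertain, though saturation or detergent action could contribute.

Measure each stage's endogenous lysoPC by TLC and GC with an internal standard. To confirm the effect in olive, use a spare prep with 0, 2, 5, 20 and 80 nmol cold lysoPC at constant counts and protein. Calculate nmol PC too, since a smaller share of label can still mean more product.

- If PC plateaus, donor supply or enzyme capacity is limiting. Adding about 25 µM oleoyl-CoA may raise it, though that changes what you're assaying.
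- If PC peaks and then falls, suspect detergent action.

For the four stages, add lysoPC at or just below each measured pool, probably a few nmol a tube. Keep protein and volume identical and use early time points. For absolute amounts, multiply the stock's specific activity by added/(added + endogenous). Separate labelled diacylglycerol from fatty acid and count it with PC, its probable source.

For staining, add 10 to 20 µg of cold egg PC and oleic acid after stopping the reaction. You'll get iodine-stainable spots without disturbing the enzymes.

If you need the product itself in quantity, scale up the whole pilot reaction. Staining won't distinguish new PC from what the microsomes already contain, though.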